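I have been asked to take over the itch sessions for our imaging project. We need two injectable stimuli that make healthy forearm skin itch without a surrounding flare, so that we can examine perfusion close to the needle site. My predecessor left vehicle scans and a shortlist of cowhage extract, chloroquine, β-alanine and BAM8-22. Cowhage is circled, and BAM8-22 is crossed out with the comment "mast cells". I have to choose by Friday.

I should use β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, and drop the circled favourite. Cowhage earned its reputation on spicules. Once injected, it gives a flare around ten times as large, probably because the fluid reaches deeper mechano-insensitive C-fibres. Injected chloroquine is no better for us, since it brings flare and pain with little itch.

The crossing-out was too cautious. BAM8-22 can release mast-cell histamine, but at this low dose I expect a small local erythema at most. I must avoid copying the spicule-loading recipes, which are 100 times stronger for BAM8-22 and 10 times stronger for β-alanine.

I will make both up in synthetic interstitial fluid at pH 7.4 and give 50 µL intracutaneously, at separate sites at least 10 minutes apart. I will image beforehand and at 1.5 and 3.5 minutes, multiply the count of pixels above baseline noise by pixel area, and keep the larger result.

The evidence is slim, so I will first pilot with vehicle and histamine, checking a provisional 1 cm² cutoff and confirming that people actually itch.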